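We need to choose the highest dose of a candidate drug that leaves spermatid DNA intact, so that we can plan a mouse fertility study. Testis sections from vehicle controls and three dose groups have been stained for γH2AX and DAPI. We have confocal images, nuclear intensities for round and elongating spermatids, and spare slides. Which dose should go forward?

The acrosome lies so close to the nucleus that DAPI outlines can capture its fluorescence. Measured signal therefore equals chromatin γH2AX plus any acrosomal cross-reaction, which could shift your dose choice. That cross-reaction is unconfirmed, and labs disagree about such signal in round spermatids. No-primary slides and bright sex bodies cannot expose it, so co-stain spare sections with peanut agglutinin and inspect single planes. Only at stages showing overlap, subtract the acrosome mask, widened for blur, before measuring. Since elongating spermatids also contain genuine γH2AX, choose the dose from step-matched comparisons.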